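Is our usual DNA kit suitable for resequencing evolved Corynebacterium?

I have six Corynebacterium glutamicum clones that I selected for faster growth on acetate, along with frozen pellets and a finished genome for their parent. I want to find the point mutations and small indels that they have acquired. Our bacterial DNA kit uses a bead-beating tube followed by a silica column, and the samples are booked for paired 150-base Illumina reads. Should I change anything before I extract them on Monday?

Best answer: A read can never be longer than the DNA fragment it comes from, so lysis must preserve as much length as the library needs. That becomes a problem when C. glutamicum is destined for long-read sequencing. Beads can reduce its DNA to 2–8 kb, while its envelope can withstand detergents alone. To get about 20 kb, you would turn to mixed detergents with DTT and Zymolyase, a yeast-lysing preparation that also carries protease.

Your reads, however, are 150 bases long. The library inserts will be only a few hundred bases, so even a 2 kb fragment is more than you need. Go ahead with your kit.

Beat the pellets according to its instructions for Gram-positive bacteria, include the RNase treatment, and finish the column purification. Measure each eluate with a fluorometer and check that it meets the facility's requirements for amount and purity. Submit the parent too, so that you can exclude differences that were already present. Then map the reads to the parental genome and call variants as usual.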